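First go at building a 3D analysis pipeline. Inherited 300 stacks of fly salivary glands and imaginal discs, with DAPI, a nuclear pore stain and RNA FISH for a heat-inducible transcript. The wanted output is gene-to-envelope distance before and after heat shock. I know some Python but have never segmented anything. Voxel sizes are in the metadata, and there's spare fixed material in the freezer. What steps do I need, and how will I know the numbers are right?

Build it in Python on ten stacks, treating polytene glands and diploid discs separately.

1. Load the stacks with their voxel sizes.
2. Segment DAPI using scikit-image thresholding and watershed, or Cellpose for crowded discs. Discard truncated nuclei.
3. Refine boundaries to the pore signal, since polytene DAPI underfills nuclei.
4. Find RNA focus centroids with Big-FISH.
5. Read distances from SciPy's distance_transform_edt, setting sampling to your voxel sizes.

To validate, inspect overlays in napari and measure 30 nuclei blind by hand, aiming for agreement within about 200 nm. Check channel alignment with beads, and compare against random nuclear positions, using larvae as replicates.

Check the unshocked stacks first, because a silent gene gives no RNA spot. If so, use your spare material for DNA FISH in both conditions. RNA can also collect away from its gene, so confirm in each tissue that focus and locus coincide, using combined RNA and DNA FISH. Until then, report distances for the RNA focus only.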